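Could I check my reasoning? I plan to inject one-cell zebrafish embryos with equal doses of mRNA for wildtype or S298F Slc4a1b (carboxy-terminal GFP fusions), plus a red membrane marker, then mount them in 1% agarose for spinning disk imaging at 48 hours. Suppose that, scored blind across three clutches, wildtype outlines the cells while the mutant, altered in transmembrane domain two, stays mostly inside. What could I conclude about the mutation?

An anion exchanger has to fold in the endoplasmic reticulum and pass quality control before reaching the surface, and a bulky phenylalanine in a transmembrane helix could easily upset that. Could the GFP be holding it inside instead? Both proteins carry the same tag, on a cytoplasmic tail well away from the substitution, and your wildtype fusion reaches the membrane, so the tag is a poor explanation for the difference.

With matched doses and blind scoring across three clutches, I'd conclude that S298F impairs the plasma membrane localisation of Slc4a1b in these cells. Misfolding and retention is the likeliest mechanism, and you would expect less anion exchange at the surface as a result.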